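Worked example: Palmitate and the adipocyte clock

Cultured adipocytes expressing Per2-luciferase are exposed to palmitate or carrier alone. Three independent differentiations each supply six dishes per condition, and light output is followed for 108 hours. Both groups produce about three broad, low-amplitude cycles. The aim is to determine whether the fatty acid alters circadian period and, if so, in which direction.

A direction is credible only if it holds across ways of measuring period. Suppose palmitate progressively broadens the waves without altering the clock's speed. Rising edges arrive increasingly early and falling edges increasingly late. An analyst using only the former reports shortening, while one using the latter reports lengthening, and both may obtain small p-values.

After detrending and smoothing, fit y = A·exp(−kt)·cos(2πt/τ + φ) to hours 24 to 96 and record the period τ. Over those same hours, calculate four more periods from the mean intervals between maxima, minima, upward mean-crossings and downward mean-crossings. Compare palmitate with carrier for each estimator separately, using 10,000 permutations within differentiations and a Bonferroni threshold of 0.01.

Tabulate the five differences without pooling them. Agreement in sign justifies reporting a direction and range, even where some tests fall short. A single positive finding remains tentative. Significant differences of opposite sign leave the question open.

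Such reversals are documented only narrowly, and no estimator has proved superior. Longer recordings or another clock reporter provide a further check.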